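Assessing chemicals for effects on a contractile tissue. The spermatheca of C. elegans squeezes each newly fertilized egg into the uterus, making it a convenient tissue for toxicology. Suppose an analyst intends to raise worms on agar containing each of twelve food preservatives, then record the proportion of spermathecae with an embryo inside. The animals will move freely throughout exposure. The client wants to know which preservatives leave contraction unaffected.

A raised proportion justifies follow-up, but a normal one is too little to support "unaffected". Worms depleted of GPB-2 by RNAi show normal occupancy after moving freely, although roughly half their transits fail under immobilization, a condition in which controls succeed. A chemical could conceivably produce the same pattern, so apparent negatives should be observed directly.

Immobilize treated young adults with 0.05 µm polystyrene beads on 5% agarose pads. Record one of the first three ovulations at one frame per second, stopping at exit or after 30 minutes. Begin with five to ten movies per treatment, using age-matched animals from the plates that supply the count. Include solvent controls, along with gpb-2 RNAi and empty vector to check the procedure. Calculate the fraction of transits that fail, compare it with that of identically mounted controls, and report it beside occupancy. An effect seen only in movies is described as a defect under immobilization.

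For these twelve preservatives, the analyst should film every one that counts normally before listing it as having no detected effect.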